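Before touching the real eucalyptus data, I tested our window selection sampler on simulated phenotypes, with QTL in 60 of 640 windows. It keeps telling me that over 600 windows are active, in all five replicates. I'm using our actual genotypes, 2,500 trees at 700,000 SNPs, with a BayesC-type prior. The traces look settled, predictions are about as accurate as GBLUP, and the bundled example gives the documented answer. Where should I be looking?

Look first at marker density. With about 1,100 SNPs per window and only 2,500 trees, a shared-variance model can activate nearly every window even with correct code, probably because each has enough SNPs to fit noise. A small bundled example may never expose that problem, and a model with everything active is close to GBLUP, so it still predicts well.

Thin evenly to 50 SNPs per window and estimate the active proportion there, since QTL locations don't depend on marker density. Fit about ten SNPs per active window and start chains at 0.04 and 0.4. Keep the shared variance, as window-specific variances tend to leave the proportion near its starting value. If you recover about 60 windows, fix the proportion at that estimate for the full panel, with about two SNPs per active window and a rescaled variance prior. Repeat both stages on the real data.

If thinning doesn't help, check three other causes.

1. The prior may make nearly every window active. If active means containing any included SNP, an inclusion probability of just 0.003 switches on 96% of windows at full density. For 60 of 640, you need about 0.00009. Center the prior near there, or use an explicit window indicator. Check too whether your code's pi means included or excluded.

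2. The chain may be stuck. Switching most windows on shrinks the shared effect variance until empty windows cost almost nothing to keep. With so many effects informing that variance, it moves very slowly and traces look settled. Start sparse, scale the variance prior to the expected number of active SNPs, and integrate out each window's effects when updating its indicator. Using each window's leading principal components makes that affordable.

3. The data may not separate the windows. Relatedness and long-range LD let empty windows tag real QTL, and weak QTL leave the count poorly determined. Add a polygenic term and try a simulation with higher heritability.

To tell these apart, first calculate the active count your prior implies, or run with the likelihood switched off. A count near 600 points to the first cause. Then start one replicate at the true indicators, effects and variance, keeping the QTL in the panel. If it stays near 60 while your usual start stays above 600, mixing is the problem. If it climbs even when thinned, suspect the prior or indicator update, especially if permuted phenotypes also give hundreds.

With 2,500 trees you may need to thin further. If the count remains unreliable, run a range of fixed proportions and report each window's share of genetic variance, with thresholds calibrated on your simulations.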